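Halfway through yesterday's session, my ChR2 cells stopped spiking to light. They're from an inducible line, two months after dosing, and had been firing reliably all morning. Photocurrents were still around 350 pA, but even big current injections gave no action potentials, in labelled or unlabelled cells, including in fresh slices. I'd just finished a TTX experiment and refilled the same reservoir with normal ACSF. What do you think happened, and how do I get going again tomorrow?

This is almost certainly TTX carried over in the reservoir and tubing. It blocks sodium channels while sparing ChR2, which explains healthy photocurrents without spikes, and a contaminated line would silence fresh slices too. Tens of nanomolar can impair firing, so a little leftover 1 µM solution is enough.

Before tomorrow, swap the reservoir and replace the tubing and bubbler if you can. Otherwise, flush with several hundred millilitres of distilled water, including any valves, side branches and inline heater. Rinse the chamber, harp and reference electrode, and treat the washings as TTX waste. Make fresh ACSF, and clean the holding chamber and transfer pipette in case they picked some up.

Start with a new slice, perfuse without recirculating, and check for overshooting spikes with current steps before trying light. If there are none, step from -80 to -10 mV in voltage clamp. A missing fast inward current points to continuing block, so try another slice through a completely separate line. If the sodium current is present, or the clean line doesn't help, thaw a fresh aliquot of potassium-based internal to exclude a mix-up with one containing QX-314, and check your current-clamp settings.

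In future, give TTX its own reservoir and line and run it last, since washout from a slice can take well over half an hour.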